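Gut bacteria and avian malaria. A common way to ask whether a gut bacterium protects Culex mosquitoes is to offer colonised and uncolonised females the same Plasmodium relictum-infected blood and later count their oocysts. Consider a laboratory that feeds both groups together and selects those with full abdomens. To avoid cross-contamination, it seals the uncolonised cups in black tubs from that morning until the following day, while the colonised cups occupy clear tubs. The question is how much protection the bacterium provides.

A hasty comparison could credit the bacterium with protection that really reflects the tubs. In Anopheles coluzzii carrying P. falciparum, darkness surrounding the meal yields more infected females and more oocysts, and neither synchronised feeding nor comparable engorgement reliably cancels this.

Both groups therefore need the same light history. Use matching opaque tubs for three hours before and about 18 hours after feeding, cover cups with foil during the meal, and then return to a 12:12 cycle. The effect is unconfirmed in Culex, so test it by dividing uncolonised females between dark and lit conditions over several feeds.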